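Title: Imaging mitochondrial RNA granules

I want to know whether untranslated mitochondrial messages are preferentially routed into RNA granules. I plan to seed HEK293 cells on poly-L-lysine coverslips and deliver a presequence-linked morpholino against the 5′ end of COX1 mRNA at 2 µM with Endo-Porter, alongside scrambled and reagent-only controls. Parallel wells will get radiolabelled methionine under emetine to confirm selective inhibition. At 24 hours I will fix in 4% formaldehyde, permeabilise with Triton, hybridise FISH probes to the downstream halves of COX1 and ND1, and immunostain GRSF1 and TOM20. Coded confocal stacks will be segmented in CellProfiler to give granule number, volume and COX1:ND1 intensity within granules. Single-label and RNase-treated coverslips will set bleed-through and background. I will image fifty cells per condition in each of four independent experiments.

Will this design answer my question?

Picture one granule inside a mitochondrion, with the microscope's focal spot drawn over it. The granule is roughly 100 to 150 nm across, and the tubule roughly 300 to 500 nm. A confocal spot is about 250 nm wide and 600 to 800 nm deep, so it takes in the granule and most of the tubule's thickness.

That gives us a granule of roughly 0.001 cubic micrometres within a sampled volume of about 0.02, so the granule fills only around a twentieth of it. Raising its RNA concentration from the surrounding level to double that would add only about 5% to the signal. A message beside the granule would look much like one inside, and segmented volumes would mostly reflect blur, brightness and threshold. Imaging more cells cannot recover that distinction, and neither can the bleed-through and RNase controls.

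Does dividing by ND1 rescue us? Both signals include surrounding matrix, so their ratio may simply track overall transcript abundance. Over 24 hours, against message lifetimes of roughly hours, blocking translation could substantially stabilise or deplete COX1 RNA. We could then see apparent routing where none occurred, or miss real recruitment.

Delivery is another worry, since the morpholino must escape endosomes and cross two mitochondrial membranes, but the methionine labelling directly tests whether enough arrives. Competition with the FISH probes is unlikely, because they bind the downstream half of the message. Neither needs a change.

I am fairly confident that the design as written risks confusing nearby or more abundant RNA with recruitment, so we should make two changes. First, we should image the FISH probes and GRSF1 by three-dimensional super-resolution, such as STED or localisation microscopy, with resolution verified to be finer than the granules. Second, we should express each transcript's granule signal relative to its signal in the rest of the same mitochondria, then compare COX1 enrichment with ND1 enrichment across treatments. A selective rise in that measure would support preferential accumulation of untranslated COX1.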